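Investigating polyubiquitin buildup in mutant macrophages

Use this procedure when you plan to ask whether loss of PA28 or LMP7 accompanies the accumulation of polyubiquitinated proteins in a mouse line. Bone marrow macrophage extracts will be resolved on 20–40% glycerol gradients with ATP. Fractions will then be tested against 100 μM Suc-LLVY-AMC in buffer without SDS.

1. Culture wild-type cells and constitutive PA28α/β and LMP7 knockouts with the mutant. These show what each loss looks like in our hands.
2. Blot all lysates for PA28 and LMP7. This step matters most, because normal cleavage proves neither is present. PA28 is a potent stimulator of purified cores, but these fractions are nearly as active without it.
3. Fractionate equal protein from the confirmed controls, measure cleavage, and repeat with new cultures. LMP7 loss decreases activity here while core levels hold. Check this locally, because the effect is inconsistent between labs, and other preparations give similar or markedly increased activity.
4. Probe native gels for α4, Rpt6 and PA28β to assess cores, 19S caps and PA28 docking, since lysate blots cannot show assembly. Accept the gel if free PA28 resolves from PA28 migrating with α4. Expect hybrids near 19S-20S particles, and disregard PA28β bands that persist in its knockout.
5. Make a separate call for each protein. If its knockout is indistinguishable from wild type by activity, score the mutant from the blot. If it differs reproducibly in either direction, screen by activity and verify by blot.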